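A sample goes on changing until something stops it. In chilled cattle blood, the white cells called neutrophils start their own death programme within hours. A delayed test therefore finds fewer healthy cells, and more dying ones, than the animal supplied.

Eggs refrigerated for weeks lose much of any metronidazole residue and may test negative for the drug. That mechanism is unknown, but in both cases waiting erases the original form.

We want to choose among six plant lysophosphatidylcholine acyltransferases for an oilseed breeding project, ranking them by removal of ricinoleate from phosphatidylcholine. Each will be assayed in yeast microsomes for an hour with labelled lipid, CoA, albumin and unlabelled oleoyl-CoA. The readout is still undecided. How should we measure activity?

This product also waits in reactive surroundings, so its first form will be undercounted. The incubation is the delay, ricinoleoyl-CoA the healthy cell, and free acid the dying one. Counting the ester alone would rank traces and could reject the best enzyme.

Specifically, yeast thioesterases hydrolyse ricinoleoyl-CoA about fivefold faster than oleoyl-CoA without albumin, which protects only oleoyl-CoA. Nearly everything transferred becomes free acid, regardless of the unlabelled ester.

Prompt processing cannot rescue a product destroyed during its formation. Count acyl-CoA from the aqueous phase and protein, and free acid from the chloroform phase after thin-layer chromatography. Rank by their sum, minus empty-vector counts. For each candidate, confirm that scavenging CoA with excess dithionitrobenzoic acid reduces release to traces, so that you do not reward phospholipase activity.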